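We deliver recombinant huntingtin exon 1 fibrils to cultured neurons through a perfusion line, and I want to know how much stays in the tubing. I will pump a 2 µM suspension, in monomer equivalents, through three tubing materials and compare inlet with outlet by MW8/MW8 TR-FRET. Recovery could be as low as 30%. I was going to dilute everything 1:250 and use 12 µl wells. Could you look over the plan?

Dilute only fourfold overall, so that the inlet sample is 500 nM in the well. Your 1:250 dilution gives 8 nM, whereas this readout becomes usable at around 40 nM and stays so for about a hundredfold range. Inlet and outlet would probably both match the blank, leaving you no recovery to calculate. At 500 nM, a 30% recovery still gives 150 nM.

Mix each collected sample well and dilute it with an equal volume of buffer containing albumin and Tween-20. Pipette 6 µl into 6 µl of antibody mix. Use 2 ng MW8-terbium and 20 ng MW8-d2, twice the amounts for a 6 µl well. Read the 665/615 nm ratio after an hour at room temperature.

Sensitivity data for this assay are sparse, so prepare a twofold series of inlet material from 1 µM final downward in your perfusion medium. Verify that the response is proportional across your range, then convert outlet readings with that curve.

If you later perfuse at low nanomolar levels, switch to a washed MW8 electrochemiluminescence assay, which detects picomolar amounts.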